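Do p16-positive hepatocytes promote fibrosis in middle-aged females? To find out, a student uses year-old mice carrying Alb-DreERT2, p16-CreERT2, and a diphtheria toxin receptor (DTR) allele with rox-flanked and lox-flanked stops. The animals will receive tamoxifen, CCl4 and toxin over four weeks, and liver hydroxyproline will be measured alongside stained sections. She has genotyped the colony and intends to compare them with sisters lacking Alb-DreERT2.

That comparison could underestimate the benefit of ablation, as counting the vulnerable cells shows.

Take N hepatocytes. A driver removes its stop in a fraction f, and the remaining stop leaks enough for lethal toxin uptake with probability q. Unintended deaths are roughly N × f × q.

For p16-CreERT2, f is small. For Alb-DreERT2, it approaches one. If the stops leak similarly and the albumin driver reaches fifty times as many cells, it contributes fifty times as much unintended killing. Omitting it removes the dominant term from the controls alone, so any resulting scar gets charged to ablation.

To cancel that term, use sisters carrying Alb-DreERT2 and DTR without p16-CreERT2. Give them identical CCl4, tamoxifen and toxin, because f is near zero without tamoxifen and nothing is killed through DTR without toxin. Report the unmatched p16 knock-in.

The leak mechanism is unproven, and its support is limited. Look for extra collagen in zones 1 and 2, away from pericentral CCl4 injury, and pilot the control genotype without CCl4, comparing ALT, cell death and collagen with and without toxin.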